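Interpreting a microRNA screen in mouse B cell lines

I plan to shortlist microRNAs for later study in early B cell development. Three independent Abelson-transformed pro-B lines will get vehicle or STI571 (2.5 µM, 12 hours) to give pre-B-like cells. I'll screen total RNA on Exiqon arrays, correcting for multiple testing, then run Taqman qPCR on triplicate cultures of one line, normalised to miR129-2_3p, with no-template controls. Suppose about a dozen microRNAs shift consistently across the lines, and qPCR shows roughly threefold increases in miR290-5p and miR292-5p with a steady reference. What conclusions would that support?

The obvious reading is that about a dozen microRNAs respond reproducibly as STI571 moves these cells into a pre-B-like state, with miR290-5p and miR292-5p rising roughly threefold. Three independent lines and multiple-testing correction argue against clonal quirks or chance, and qPCR with a steady reference confirms those two increases by a second method in one line. They come from the same cluster, so a joint rise is plausible.

What could undo a developmental interpretation is that inhibiting v-Abl also causes cell cycle arrest and stress, so some changes might reflect loss of the oncogene's signal alone. That would matter if you were claiming that these microRNAs drive normal differentiation. Your aim is to choose candidates, though, and cell cycle exit is itself part of becoming a small pre-B cell. A few hits that later drop out are an ordinary cost of screening.

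The straightforward reading holds. You have a sound shortlist for studying early B cell development, with miR290-5p and miR292-5p as the best-supported candidates.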